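Disturbed cells can stop showing the signal by which they are recognised. Some blood analysers, for example, identify neutrophils by the enzyme myeloperoxidase. This works in fresh blood, but even gentle isolation makes the cells release enzyme, and some are then called monocytes. Validation on undisturbed material cannot reveal such an error.

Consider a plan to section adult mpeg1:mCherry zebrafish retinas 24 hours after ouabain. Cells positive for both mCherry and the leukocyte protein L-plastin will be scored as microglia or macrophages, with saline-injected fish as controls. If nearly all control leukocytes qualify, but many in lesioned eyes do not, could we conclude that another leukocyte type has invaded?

The definition demands that provoked cells keep a resting trait, and those that don't will be assigned another identity. With the lesion in place of isolation and mCherry in place of myeloperoxidase, macrophages would be undercounted and an invading population wrongly inferred.

The conclusion therefore does not follow. At 24–72 hours, many reporter-negative leukocytes look like macrophages, though whether expression is delayed or reduced is unresolved. Drop the double-positive requirement and count all L-plastin-positive cells with intact nuclei. Test identity directly on neighbouring sections, using Mpx for neutrophils and H&E for vacuoles and ingested debris. If neutrophils are rare and macrophage features dominate, the count approximates microglia plus macrophages.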